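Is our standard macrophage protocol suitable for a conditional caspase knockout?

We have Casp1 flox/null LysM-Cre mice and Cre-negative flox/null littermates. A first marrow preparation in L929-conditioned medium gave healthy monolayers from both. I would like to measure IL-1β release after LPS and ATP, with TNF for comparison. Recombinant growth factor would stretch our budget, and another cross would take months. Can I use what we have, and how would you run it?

The macrophages in your dish descend from progenitors that survived and multiplied, first in the mouse and then in culture. Your cytokine readings therefore represent the knockout only if deleted cells can complete that journey.

This becomes a problem when progenitors need the targeted gene, as they do Casp8. There, a flox/null genotype may remove the protein too early and leave mainly cells that evaded Cre. The suggested remedy is flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF, though the mechanism is unconfirmed and outcomes across labs are inconsistent, so it needs a local check.

Your target is Casp1. Macrophages develop normally without caspase-1, so early deletion carries no such penalty. Keep your mice and your medium.

1. Flush marrow from the femurs and tibias of both genotypes, keeping each mouse separate as a biological replicate.
2. Grow it in complete DMEM with your usual proportion of L929 supernatant. Use a single batch, since M-CSF content varies, and feed around day 3.
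3. On day 6, count the cells and replate equal numbers. Check F4/80 and CD11b on a spare aliquot.
4. Assess deletion in those macrophages by PCR and immunoblot, as you would for any conditional line, because LysM-Cre can miss some cells.
5. On day 7, prime with 100 ng/mL LPS for about four hours, then add 5 mM ATP for 30 to 45 minutes. Include untreated and LPS-only wells.
6. Collect supernatants for IL-1β and TNF ELISAs, and measure LDH release to follow lysis.

With efficient deletion, expect much less IL-1β and broadly similar TNF. If substantial IL-1β remains, look first at residual caspase-1 on your blot.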